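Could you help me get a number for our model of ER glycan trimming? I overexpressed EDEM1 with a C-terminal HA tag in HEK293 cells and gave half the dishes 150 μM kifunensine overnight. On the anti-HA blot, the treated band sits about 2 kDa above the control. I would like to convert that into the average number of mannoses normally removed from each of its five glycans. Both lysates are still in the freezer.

EDEM1 sheds its signal sequence slowly, and that matters for your calculation. After long kifunensine exposure, it can run high even with its N-glycans removed, so mannose cannot account for the whole shift. Delayed cleavage is a plausible but unproven cause. It would add roughly 2–4 kDa, overlapping the 0.8–3.2 kDa expected from mannose. The evidence is qualitative and limited to overexpressed protein at a high dose, so check your own samples.

First, denature both lysates and incubate each with and without PNGase F. Run all four on one gel with the digests adjacent, and confirm that digestion is complete.

Next, subtract the treated-minus-control gap after digestion from the gap before it. Only this difference belongs in your model. Divide it by 0.81 kDa, which is five glycans times 162 Da, to estimate the extra mannoses per glycan. Treat the answer as rough, because gels give apparent masses.

If the digests align, you can use the whole shift. Otherwise, using all 2 kDa would overstate trimming.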